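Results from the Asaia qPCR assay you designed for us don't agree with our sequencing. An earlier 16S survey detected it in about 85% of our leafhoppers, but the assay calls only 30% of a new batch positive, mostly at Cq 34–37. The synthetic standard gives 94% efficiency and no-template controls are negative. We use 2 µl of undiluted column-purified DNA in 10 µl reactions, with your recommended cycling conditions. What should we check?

Check inhibition first. Extract makes up 20% of your reaction, insect inhibitors can survive columns, and a clean synthetic standard won't reveal them. Run several extracts neat, at 1:5 and at 1:10, and spike about 1,000 standard copies into each and into water. A spike delayed by more than one cycle indicates inhibition. If so, dilute or clean up the DNA, or add BSA at 0.4 µg/µl. A host gene assay will also expose poor extraction.

Next, the assay design may not match your Asaia, since the standard only demonstrates performance on a perfect target. On the same plate, run survey DNA that had abundant Asaia reads. If it amplifies late without inhibition, sequence across the binding sites and try a 55 to 62 °C annealing gradient. Mismatches near a primer's 3′ end would call for a redesign.

If the old DNA amplifies well, the new batch probably carries less Asaia, which varies with diet, stage and site. Confirm by sequencing a few new extracts. Also check the survey's blanks and read counts, since a permissive threshold could have inflated the 85%.

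Cq 34 to 37 is usually near the detection limit, so run triplicates and establish that limit in negative leafhopper extract before reporting prevalence.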